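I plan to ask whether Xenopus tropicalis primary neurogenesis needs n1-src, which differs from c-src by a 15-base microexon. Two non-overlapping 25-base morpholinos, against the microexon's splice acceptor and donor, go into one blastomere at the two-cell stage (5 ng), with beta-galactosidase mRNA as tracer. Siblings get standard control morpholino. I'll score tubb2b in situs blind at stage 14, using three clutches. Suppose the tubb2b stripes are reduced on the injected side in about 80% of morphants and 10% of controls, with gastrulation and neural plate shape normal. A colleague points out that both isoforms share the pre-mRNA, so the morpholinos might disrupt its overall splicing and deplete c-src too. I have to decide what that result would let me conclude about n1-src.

The dose is a useful starting point. Five nanograms is roughly 0.6 pmol of morpholino, giving several micromolar in half an embryo. That greatly exceeds the target RNA, and morpholinos are stable, so they should not run out before stage 14.

Depletion of c-src would require disruption of the splice joining the two flanking exons. Each morpholino covers only 25 bases at the microexon, leaving the flanking splice sites free, and morpholinos do not trigger RNA cleavage. The likeliest outcome is therefore microexon skipping, which produces ordinary, in-frame c-src mRNA. Intron retention is possible, but would chiefly affect the minority of transcripts being directed towards inclusion. Most src transcripts already ignore these sites, and maternal c-src RNA and protein provide a further buffer. Substantial depletion is thus unlikely, and a small increase is more plausible. Normal gastrulation is consistent with this.

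Off-target toxicity or delay could also weaken the stripes. However, two unrelated sequences are unlikely to share a selective side effect while leaving neural plate shape intact, and the uninjected side controls for embryo stage. This argument requires each morpholino to work when injected separately.

On that basis, reduction in 80% of morphants against 10% of controls would support the conclusion that n1-src is needed for normal primary neurogenesis, specifically the appearance of tubb2b-positive neurons by stage 14. RT-PCR across the microexon should document loss of n1-src with c-src preserved, but the shared pre-mRNA does not undermine the design.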